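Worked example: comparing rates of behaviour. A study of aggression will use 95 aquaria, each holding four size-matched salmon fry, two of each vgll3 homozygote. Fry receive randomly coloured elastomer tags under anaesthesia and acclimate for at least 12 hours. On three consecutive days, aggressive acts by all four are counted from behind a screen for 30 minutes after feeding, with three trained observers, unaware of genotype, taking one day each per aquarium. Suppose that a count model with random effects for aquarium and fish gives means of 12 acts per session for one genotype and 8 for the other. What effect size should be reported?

A count model, usually Poisson or negative binomial, works on the logarithm of the expected number of acts. Its genotype coefficient is therefore a difference between log rates, and exponentiating it gives a rate ratio. Every session lasts 30 minutes, so the counts are already on a common time base. The random effects allow for some aquaria and some individuals being consistently more aggressive, and they prevent three sessions on one fish from being treated as three independent animals.

Counting aggression takes judgement, so one might wonder whether a generous scorer could create the difference. To do so, that person would have to watch more of one genotype or score the two differently. Here each observer watches two fish of each genotype in every session, does not know which is which, and cannot infer it from the random tag colours. Someone who records 25% more acts would turn 12 and 8 into 15 and 10, leaving the ratio unchanged. Differences between observers can add noise and shift the overall count, but they do not explain this contrast.

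The effect size to report is a **rate ratio of 12/8 = 1.5**, meaning that the first genotype performs aggressive acts at a 50% higher rate than the second. The corresponding model coefficient is ln(1.5), or about 0.41. Give the two means as well, so that readers can see the absolute difference of four acts per fish per session.

The 95% confidence interval cannot be calculated from the means alone. Take the genotype coefficient plus and minus 1.96 standard errors from the fitted model, and exponentiate both limits. With the genotypes named and that interval added, the result would read: "Across 380 fry in 95 aquaria, one homozygote showed 1.5 times the aggression rate of the other, averaging 12 versus 8 acts in the 30 minutes after feeding."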